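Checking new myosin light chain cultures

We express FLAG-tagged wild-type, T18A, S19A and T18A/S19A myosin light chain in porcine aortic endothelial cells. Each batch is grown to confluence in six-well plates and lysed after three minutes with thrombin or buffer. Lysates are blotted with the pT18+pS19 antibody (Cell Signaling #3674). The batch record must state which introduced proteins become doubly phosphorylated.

These bands arise when the antibody binds either doubly phosphorylated light chain or S19A phosphorylated solely at T18.

1. Expect signal from wild type and S19A, but none from T18A or T18A/S19A, because only the first two retain T18.
2. Rerun the lysates on Phos-tag gels, probing with #3674 and anti-total light chain, because ordinary gels cannot count phosphates.
3. Record S19A as mono-phosphorylated when it aligns with tagged wild type's middle band, which carries one phosphate.
4. Validate every mutant in every application, since native lysates and cell staining can make this antibody appear strictly di-phospho-specific.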